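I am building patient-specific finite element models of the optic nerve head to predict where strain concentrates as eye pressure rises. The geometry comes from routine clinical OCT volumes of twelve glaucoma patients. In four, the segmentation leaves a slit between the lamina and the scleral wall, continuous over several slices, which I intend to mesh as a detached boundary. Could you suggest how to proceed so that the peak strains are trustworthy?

Establish that each slit exists before refining any mesh, because a false detachment will create its own strain concentration. On routine OCT, birefringent scleral collagen can turn the light into a polarization the instrument does not detect. Attached tissue then segments as empty space, slice after slice.

Ask your clinical partners for dense rescans of those four eyes using polarization-diversity detection with matched reference powers. Have them export both complex channels, and compute |E1 + E2|² and |E1|² + |E2|². Pin down the slit in the first volume, which behaves like your existing data. Then examine the corresponding slice and en face plane in the second, which is free of this artifact. Mesh continuous tissue wherever the slit fills in. Model a detachment where it persists and is not a shadow.

If rescanning is impossible, solve each of the four models both attached and detached, and rely on the conclusions they share. Identify the scanner and call the detachments suspected, with birefringence artifact not excluded. Too little is known about its frequency to weight the two solutions.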